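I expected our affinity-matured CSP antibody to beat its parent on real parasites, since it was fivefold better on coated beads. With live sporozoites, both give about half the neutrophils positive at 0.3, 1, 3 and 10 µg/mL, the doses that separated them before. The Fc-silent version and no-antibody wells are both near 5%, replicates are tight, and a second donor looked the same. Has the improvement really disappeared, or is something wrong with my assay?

My best bet is that both antibodies are saturating the assay, so you haven't yet tested whether the improvement carries over. Potent CSP antibodies can drive uptake of live sporozoites at a few ng/mL, well below where bead activity disappears. A flat response from 0.3 to 10 µg/mL is a plateau, and a potency difference would show below it. Your controls and second donor argue that the assay is working.

There are three possibilities, in order of likelihood:

- The curves have moved to lower doses. Dense, repetitive native CSP may capture antibody and cluster Fc receptors better than protein coupled to beads. Run both antibodies at 125, 25, 5, 1, 0.2 and 0.04 ng/mL, keeping 0.3 µg/mL as a link to your existing data. The midpoint is uncertain, so shift the range if needed, then tighten the spacing and compare EC50s within each donor.
- Parasite supply or contact is setting the ceiling. At around one sporozoite per neutrophil, many cells never meet one, however good the antibody. Include one saturating dose with two or three times as many parasites. If the percentage rises, that explains the 50% plateau, though you still need the lower doses to compare potency.
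- Avidity has erased the advantage. Bivalent binding to dense native CSP may already hold the parent on so well that extra affinity adds little. This becomes the likely answer if the full curves overlap.

I'd do the extended titration first, keeping the parasite ratio, timing and controls unchanged. Fix the volume and parasite count too, because parasites can deplete antibody at these doses. Make the dilutions in medium containing BSA or your usual serum, because very dilute antibody is easily lost to plastic. If parasites are scarce, choose duplicates across more doses over triplicates.

If the curves still coincide, stain sporozoites with the same dilutions and a fluorescent secondary. Equal binding suggests that the gain doesn't carry over to native CSP, or that both antibodies are being depleted at low doses, which you can test with fewer parasites in the same volume. Better binding with equal uptake suggests that affinity isn't limiting phagocytosis. In either case, a traversal or invasion inhibition assay could still reveal a useful improvement.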